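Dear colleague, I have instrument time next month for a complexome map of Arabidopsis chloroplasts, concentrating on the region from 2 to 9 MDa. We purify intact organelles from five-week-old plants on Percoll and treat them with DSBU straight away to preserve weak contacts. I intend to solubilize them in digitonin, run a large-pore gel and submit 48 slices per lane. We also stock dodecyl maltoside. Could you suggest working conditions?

Extract with 1% SDS and let the DSBU links keep your assemblies together. Once intact chloroplasts are cross-linked, getting protein out becomes the limiting step. They largely resist digitonin, even at 5%, and dodecyl maltoside mostly releases material smaller than your target range.

Treat chloroplasts at 0.3 µg chlorophyll per µL with 1 mM DSBU (10% DMSO final) for two hours at room temperature. Add an equal volume of 2% SDS in 50 mM imidazole (pH 7.0), 50 mM NaCl, 2 mM aminocaproic acid and 1 mM EDTA. After 20 minutes at room temperature, spin for two minutes at 20,000 × g and load the equivalent of 20 µg chlorophyll.

Omit Coomassie throughout, since SDS provides the charge, and put 0.1% SDS in the cathode buffer. Ramp to 100 V over 45 minutes, then to 460 V over 18 hours.

Budget for an SDS lane without DSBU to confirm that the large species depend on linking. Report masses as apparent. The supporting evidence is limited and concerns recovery, so do not claim native structure or activity.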